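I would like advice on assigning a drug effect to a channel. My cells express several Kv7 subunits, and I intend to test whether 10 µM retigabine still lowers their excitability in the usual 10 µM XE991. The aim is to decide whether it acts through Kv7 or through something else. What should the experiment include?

Record Kv7 current at your working voltage three times: in vehicle, in XE991 once block deepens no further, and with retigabine on top. Published results are inconsistent between labs, making your own cells the necessary test.

Excitability alone can mislead. That blocker dose leaves cloned Kv7.3/Kv7.5 partly active, and retigabine pushes the same channels beyond their original current. Kv7.4 shows little rescue, a contrast that probably stems from Kv7.5's low XE991 sensitivity. Retain Kv7 as an explanation if current returns, and search elsewhere if excitability drops under near-total block.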